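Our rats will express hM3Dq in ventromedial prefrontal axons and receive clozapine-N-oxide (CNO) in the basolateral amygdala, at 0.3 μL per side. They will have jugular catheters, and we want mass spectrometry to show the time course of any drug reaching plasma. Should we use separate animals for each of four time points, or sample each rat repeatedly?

Your preparation puts a receptor known for exciting somata to work on terminals, and effects don't always carry over between compartments. At this synapse in slices, hM3Dq can reduce transmission by about a third, for reasons unknown. Labs report mixed outcomes, so a claim of pathway activation would need a recording to check it.

But that misleads only when the conclusion depends on which way transmission moves. Yours concerns how much drug reaches blood under this protocol, and the measured concentration is valid whether release rises or falls.

Sample each rat repeatedly, which saves animals and gives individual curves. Take a pre-infusion blank and four small timed samples, and run your usual assay.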